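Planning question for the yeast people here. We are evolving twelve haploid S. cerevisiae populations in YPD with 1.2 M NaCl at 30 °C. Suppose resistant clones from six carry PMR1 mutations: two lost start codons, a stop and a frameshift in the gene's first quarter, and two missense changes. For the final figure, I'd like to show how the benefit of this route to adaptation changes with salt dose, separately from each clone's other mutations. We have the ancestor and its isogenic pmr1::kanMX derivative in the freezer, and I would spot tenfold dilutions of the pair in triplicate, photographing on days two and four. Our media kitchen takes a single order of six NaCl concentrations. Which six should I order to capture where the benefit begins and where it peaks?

Six independent hits make PMR1 a convincing target, and the obvious reading is that losing it helps, so the deletion should stand in for your alleles. There is a plausible mechanism, too, since reduced Golgi calcium pumping raises cytosolic calcium, activating calcineurin and sodium export through ENA1.

But do these look like random knockouts? Only nine substitutions can destroy a start codon, whereas a gene of about 950 codons offers hundreds of ways to make a stop, plus frameshifts throughout. You have two start losses, two early truncations and two missense changes, with no later truncation. Start losses and early lesions can leave some activity through downstream initiation or readthrough, and missense changes can be partial. Not every shortened pump would work, and six is a small sample, but this pattern raises a real risk that selection favored reduced function while complete loss is too costly.

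That cost is plausible because Pmr1 also supplies the calcium and manganese needed for glycosylation and sorting, and null cells have wall and growth defects. NaCl imposes osmotic stress as well as sodium toxicity, so better export need not mean better net growth. The cassette replacement can also disrupt the overlapping HUR1 reading frame. Your deletion could therefore show no benefit at any dose even though the evolved alleles help, and no choice of concentrations would repair that.

The marker itself should matter little without G418. Agar can contribute calcium, and drying concentrates salt, but strains on the same plate share those conditions. Spotting will miss small advantages, although your two photographs should help separate slow growth from poor survival. Since nothing yet locates the onset, the series needs a salt-free baseline, even spacing and a point above the selection dose.

Order YPD with 0, 0.3, 0.6, 0.9, 1.2 and 1.5 M added NaCl. Rebuild one evolved start-loss allele in the ancestor and base the figure on that strain, spotting it beside the ancestor and the deletion. I am fairly confident this range will capture a visible benefit of the evolved allele, but I would not count on the deletion showing either an onset or a peak.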